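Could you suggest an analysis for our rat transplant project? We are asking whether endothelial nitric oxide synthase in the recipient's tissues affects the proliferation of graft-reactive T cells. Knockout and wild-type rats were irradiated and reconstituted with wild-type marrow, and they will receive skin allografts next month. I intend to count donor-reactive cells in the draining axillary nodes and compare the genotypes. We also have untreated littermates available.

Leave some chimeras of each genotype ungrafted, because you need to know whether their nodes can swell. In mice, irradiated iNOS-deficient hosts can fail to trap passing lymphocytes although intact knockouts trap normally. The shortage of precursors can make enhanced expansion look reduced. That evidence is slim and concerns another enzyme and species, but your gene acts on vessels, so check.

Include your unirradiated littermates of both genotypes, grafted and ungrafted, and ideally knockout-into-knockout chimeras. Pilot a harvest preceding effector exit, and follow blood and spleen later. Count total, bystander and donor-reactive cells from the same nodes each time.

For every group, take the grafted-to-ungrafted ratio of geometric means for total cells and bystanders. Compare these through the group-by-graft interaction on log counts, with confidence intervals.

With similar swelling, interpret donor-reactive numbers and see whether the intact rats agree. If knockout hosts remain near one while controls enlarge, leave the proliferation question unanswered, since frequencies will not rescue it. Coculture with fixed cell inputs is a fallback, though it may exaggerate suppression.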